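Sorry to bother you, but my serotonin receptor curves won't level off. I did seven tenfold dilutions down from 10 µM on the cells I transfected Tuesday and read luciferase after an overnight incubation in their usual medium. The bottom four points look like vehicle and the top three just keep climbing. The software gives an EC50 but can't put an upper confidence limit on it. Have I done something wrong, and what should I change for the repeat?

You probably haven't done anything wrong at the bench. Assuming your agonist is serotonin, my best bet is the overnight incubation in usual medium. Serum contains serotonin, which raises the baseline and desensitises receptors, and bovine serum also has amine oxidase activity that degrades what you add. Both can push the curve rightwards, and without a top plateau the software can't bound the EC50, so don't report this one.

For the repeat:

1. Move the cells into serum-free medium or 1% dialysed serum the night before, and dose without serum.
2. Read after five to six hours, which is usually enough for the reporter and limits degradation.
3. Make the serotonin fresh and protect it from light, since it oxidises.
4. Run twelve half-log dilutions down from 100 µM in triplicate, with matched vehicle, so several points fall on the slope and plateau.
5. Dose reporter-only cells too. If they also climb at the top doses, that signal isn't coming from your transfected receptor.

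Keep one curve under the old conditions for comparison. If the new one still won't level off, check receptor expression and that the reporter suits its coupling: CRE for Gs, NFAT for Gq, or inhibition of forskolin-stimulated CRE for Gi. If you're testing another agonist, run serotonin alongside, as yours may simply be weak.

Transient transfection can also push a reporter curve far rightwards, probably through uneven plasmid copy numbers, which adjusting DNA amounts may not fix. If those checks pass, test whether this affects your receptor: integrate it stably, select for about ten days, transfect the reporter into that pool and compare its curve with transient cells.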